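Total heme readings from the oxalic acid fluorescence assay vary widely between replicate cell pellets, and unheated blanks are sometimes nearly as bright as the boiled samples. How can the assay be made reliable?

My best bet is inconsistent conversion of heme to fluorescent porphyrin, which would explain both the scatter and the weak gain on boiling. Oxalic acid at 2 M crystallizes at room temperature, so dissolve it warm and dispense it promptly.

Harvest equal cell numbers (about 10 OD units for yeast), wash with water and drain completely. Resuspend in 500 µL of 20 mM oxalic acid overnight at 4 °C in the dark, then add 500 µL of 2 M acid. Mix thoroughly and split. Heat half at 100 °C for 30 minutes in locked tubes, keeping the blank dark at room temperature, since warming converts its heme too. Cool, spin at full speed for 5 minutes, and read the clear supernatant with excitation at 400 nm and emission near 608 or 662 nm. Subtract each sample's own blank.

To find the fault, process hemin standards and a spiked pellet alongside. Weak or erratic standards implicate the acid or heating, while good standards with poor spike recovery suggest quenching, so use fewer cells.

If both pass, scan a bright blank. Peaks at those two wavelengths indicate existing porphyrin, common after ALA feeding or iron limitation, whereas a broad background suggests debris or residual medium. If porphyrin swamps the signal, switch to HPLC, which separates it from heme.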